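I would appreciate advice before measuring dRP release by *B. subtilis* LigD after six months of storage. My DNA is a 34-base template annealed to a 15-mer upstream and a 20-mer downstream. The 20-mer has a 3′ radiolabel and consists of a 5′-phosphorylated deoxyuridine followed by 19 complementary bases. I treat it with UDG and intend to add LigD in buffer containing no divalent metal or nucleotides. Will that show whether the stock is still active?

Yes, run it as planned. Omitting metal and nucleotide causes trouble when this enzyme faces the one-nucleotide gap made by UDG and APE1, which it apparently must fill first. Your strands pair with 15 plus 19 bases, covering all 34 template positions. The dRP therefore dangles from a nick, there is nothing to fill, and release itself requires no metal.

Mix 0.5–1 nM freshly treated DNA with about 60 nM LigD and leave it at 30°C for half an hour. Handle a second tube identically, with storage buffer in place of protein. Chill both, bring them to 100 mM with newly dissolved NaBH₄, and load a 20% polyacrylamide-urea gel.

Look for the 5′-phosphate band running just below the reduced dRP strand. Express product as a fraction of product plus surviving substrate, and allow for the spontaneous loss in the second tube. Conversion clearly above that background means the stock retains activity. Manganese would improve release, so compare your value only with earlier measurements that were also made without it.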